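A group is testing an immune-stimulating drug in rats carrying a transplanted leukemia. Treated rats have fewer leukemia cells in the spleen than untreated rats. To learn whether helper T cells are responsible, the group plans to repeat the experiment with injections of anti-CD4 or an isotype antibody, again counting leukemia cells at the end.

Stain the leukemia for CD4 before injecting any rats.

**Why check the leukemia?** Tumors of any lineage may carry CD4. The antibody could then suppress the leukemia while removing protective cells, making them look dispensable. An isotype group cannot exclude this.

**What should be stained?** Test the challenge stock and leukemia recovered from untreated rats with the depleting clone, excluding host lymphocytes.

**What if it is positive?** Knock out its CD4. Before depleting, confirm that it still grows, still responds to the drug, and is no longer directly affected by the antibody.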